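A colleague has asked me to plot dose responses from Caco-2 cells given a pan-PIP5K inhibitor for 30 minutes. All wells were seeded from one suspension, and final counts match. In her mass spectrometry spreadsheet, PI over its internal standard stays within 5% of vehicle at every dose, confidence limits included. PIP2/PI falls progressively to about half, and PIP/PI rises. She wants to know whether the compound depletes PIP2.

Ratios to PI mislead when treatment changes PI per cell, as can happen after days of combined PIP5K knockdown. Here the cell counts match and PI itself is tightly bounded at every dose. A shift of 5% could not account for a halving, so I will keep the usual ratio for its precision. I'll divide each PIP2/PI value by its matched vehicle value and plot the fold changes, with confidence intervals, against log dose. I can tell her that the compound lowers PIP2 in these cells.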